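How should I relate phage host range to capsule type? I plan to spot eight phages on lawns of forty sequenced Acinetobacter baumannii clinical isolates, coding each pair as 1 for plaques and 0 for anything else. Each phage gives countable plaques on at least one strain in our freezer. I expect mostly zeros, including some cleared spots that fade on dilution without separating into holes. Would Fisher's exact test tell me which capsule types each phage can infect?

Sort out the zeros before choosing a test. Several phages replicate in broth on A. baumannii clinical isolates whose lawns they leave untouched or clear without plaques. Your coding would count such hosts as resistant, so any association would describe plaque formation and could misstate host range.

Retest the pairs you would code as 0:

1. Choose an indicator for each phage, meaning a freezer strain on which it gives countable plaques.
2. In triplicate, add 60 µl of overnight test culture to 6 ml LB containing phage at 10^4 plaque-forming units (PFU)/ml.
3. Set up phage alone, test bacteria alone, and phage with a known host.
4. Shake at 180 rpm and 37°C for three days, transferring 1:100 into fresh LB daily.
5. Treat the final samples with chloroform, or filter them if the phage is sensitive to it, and count plaques on the indicator.

The two transfers dilute the input ten-thousandfold, leaving at most about 1 PFU/ml without replication. A titre far above both that and the phage-only control means "replicates in liquid", provided the bacteria alone give no plaques. If they do, the isolate may carry its own phage, so identify the test plaques by PCR. Amplification in just one replicate could be a mutant or contaminant, and calls for a repeat from the original stock.

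If the phage disappears with the isolate but thrives on the known host, enter "no infection detected". Many of your zeros will end up there. If it fails on the known host too, fix the assay before scoring.

Replication does not show that a phage holds back growth. If you need that answer, follow optical density at 600 nm for ten hours with and without phage at one PFU per cell, watching for clumps.

Keep plaques and liquid replication in separate columns, and count either as a host in your capsule analysis.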